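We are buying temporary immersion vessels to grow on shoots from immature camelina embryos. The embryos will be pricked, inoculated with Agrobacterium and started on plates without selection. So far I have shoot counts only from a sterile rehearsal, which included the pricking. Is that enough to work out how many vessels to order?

No, because you could end up with under half the capacity you need. Inoculation can more than double shoot formation in pricked camelina embryos, even though it seems to leave intact ones unaffected. Repeat the rehearsal with pricking and live Agrobacterium together, using at least three dishes of 20 embryos, with Timentin after co-cultivation and no selection. Multiply shoots per starting embryo by your planned embryo number, then divide by vessel capacity. The effect is not firmly established, so check it against pricked, mock-inoculated dishes and recount during elongation.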